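Dear student,

A quick glance at a sorter's purity report could persuade you that a tube of neurons held glial progenitors. The surface profile that isolates those progenitors from spinal cord is shared by neurons in embryonic rat dorsal forebrain. Tighter gates merely collect the same mixture more confidently.

Microbiologists meet something similar when typing Listeria by PCR. Some strains have gained or lost marker genes, and give the bands of serotype 1/2b while belonging to another. Repeating the reaction repeats the overcount. In both fields, only an independent means of identification reveals who else passed the test.

Now to your plan.

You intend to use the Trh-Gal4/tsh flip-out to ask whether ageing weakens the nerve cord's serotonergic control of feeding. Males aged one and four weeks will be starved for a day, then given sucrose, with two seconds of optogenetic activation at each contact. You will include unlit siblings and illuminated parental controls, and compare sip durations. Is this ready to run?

Your only evidence of which cells you will activate is the rule that selects them. Whatever else meets that rule will be present in every replicate, under the wrong name. Teashirt (tsh) is your surface profile or band pattern, and neither control asks whom it admits. A decline in brain neurons could therefore be written up as ageing of the cord.

This flip-out does include a few brain cells, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells seem, from their position, to be sugar-responsive, although their contribution is untested. So add one step before running. Stain several males of each age for serotonin and the tagged effector, and count both clusters. Describe longer sips, and any change with age, as effects of activating cord, SEL and PLP neurons together. Keep "nerve cord" out of your title unless the result holds with brain expression demonstrably gone.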